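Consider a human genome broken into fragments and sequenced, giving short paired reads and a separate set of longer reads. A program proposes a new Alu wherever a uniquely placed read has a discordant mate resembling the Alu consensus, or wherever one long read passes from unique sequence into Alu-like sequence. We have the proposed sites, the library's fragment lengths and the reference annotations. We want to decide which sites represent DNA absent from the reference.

Ask how each signal could arise without an insertion.

A consensus match requires only similarity. Because Alu evolved from 7SL RNA, existing 7SL loci can supply it for either read type. They are classed as srpRNA and escape a SINE/Alu mask. Hence, for each 7SLRNA annotation [a, b], reject all candidates in [a − 200, b + 200], measured in bp.

Discordance requires only an unusual fragment length. A fragment of length L can connect a reference Alu to unique sequence up to roughly L away, so false calls extend far beyond breakpoint uncertainty. Hence, for each Alu [c, d], reject pair-only candidates in [c − L, d + L], taking L as an upper percentile of the library's lengths. Elsewhere, demand two fragments per side to guard against stray pairs.

L never enters a split alignment. Uniquely anchored long split reads therefore bypass the second mask, which would hide many true insertions. Short split reads anchor less securely and need validation first.

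The 200 bp value is empirical and thinly supported, and neither width is a proven optimum. Check where candidate density levels off with distance from each annotation type, and count the known insertions sacrificed.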